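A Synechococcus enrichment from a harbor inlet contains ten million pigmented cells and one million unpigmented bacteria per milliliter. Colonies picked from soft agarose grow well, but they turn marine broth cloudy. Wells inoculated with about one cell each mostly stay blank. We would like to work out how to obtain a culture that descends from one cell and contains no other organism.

Consider what produces each result. Dilution removes contaminants, but also the chemical support that lone cyanobacteria often need. Soft agarose keeps that support, but probably lets bacteria swim into colonies. We therefore need chemicals to move while cells stay put.

A membrane provides this. Embed 100,000 live Alteromonas helpers per mL in 0.3% seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite, and 6 mM bicarbonate. Overlay a 0.2 µm polyethersulfone filter and immediately spot the diluted culture. Contaminants can still swim and multiply within droplets, so dry these completely, for 30–60 minutes in a laminar flow hood.

Next, derive the dose. Cells land randomly, with mean λ equal to concentration times volume. Spotting 10 µL at 125 cells/mL gives λ = 1.25. With r = 0.1 independently dispersed heterotrophs per cyanobacterium, exp(−λr), or 88%, of spots start clean.

If every cell grows, spots should average 1.25 colonies after four to six weeks, with exp(−λ), or 29%, empty. Agreement supports single-cell origin, whereas a large shortfall leaves it uncertain. Pick separate colonies and confirm purity with broth and DNA staining.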